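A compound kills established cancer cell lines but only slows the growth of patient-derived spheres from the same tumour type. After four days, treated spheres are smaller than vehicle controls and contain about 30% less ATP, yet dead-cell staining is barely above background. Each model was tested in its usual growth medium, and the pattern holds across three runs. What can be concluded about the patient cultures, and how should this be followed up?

Under these conditions, the compound reproducibly reduces growth of the patient spheres with little detectable killing. That fits a cytostatic response, but it doesn't show that the patient cells are intrinsically resistant to death, because medium, geometry and growth rate all differ between the models. The ATP drop could reflect fewer cells, smaller cells or less ATP per cell, and an endpoint stain can miss cells that died early and disintegrated.

I'd test the medium first, since sphere media often contain antioxidants, survival factors and ROCK inhibitor. Treat a sensitive line and the patient cultures in both media, each with its own vehicle control, after a day or two of adaptation. Grow the line as size-matched spheroids as well as a monolayer. If sphere medium protects the line, remove supplements individually, starting with Y-27632, N-acetylcysteine and B27 antioxidants where present. If the line is protected only as spheroids, suspect penetration or quiescence. Should the patient cells not tolerate the other medium, use supplement withdrawal alone.

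Next, run about eight concentrations in threefold steps, reading at dosing, day four and day seven or eight, with fresh drug midway. The starting measurement is particularly useful, because a final signal below it suggests net loss, and it lets you correct for growth rate. If controls grow only 1.4-fold, a 30% deficit means complete arrest, whereas with fivefold growth it is modest slowing. Follow death over time with a membrane-impermeant dye and a caspase-3/7 reporter, using 1 µM staurosporine as a positive control, and confirm reduced proliferation with EdU and cell counts.

Finally, wash out the drug, replate equal numbers of viable cells and count spheres after 10 to 14 days. Regrowth indicates reversible inhibition, while failure indicates durable arrest or delayed death. If the patient cells still survive under matched conditions, with comparable target inhibition, you can reasonably conclude that they are less dependent on that target for survival, and combinations become the sensible next step.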